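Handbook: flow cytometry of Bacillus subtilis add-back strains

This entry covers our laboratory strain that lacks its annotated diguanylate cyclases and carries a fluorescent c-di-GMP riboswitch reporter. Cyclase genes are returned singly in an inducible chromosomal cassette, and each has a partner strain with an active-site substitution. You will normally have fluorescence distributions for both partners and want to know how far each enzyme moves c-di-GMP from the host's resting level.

A quick subtraction of the partners could overstate the rise, because dead cyclase can suppress even a near-wild-type pool to the assay's floor. Support comes from one strain and laboratories disagree, so test your host.

1. Integrate the empty cassette into the deletion host and wild type. The first supplies the baseline, and the second shows how much the deletions changed it.
2. Run all four strains with matched induction, selection and growth phase, since these affect fluorescence.
3. Subtract the empty-cassette deletion value from each partner to find each protein's net effect. Compare the partners only to test dependence on catalysis.
4. Record c-di-GMP below the reporter's range as an upper bound, because some may remain.
5. If the baseline shows a pool, inspect cyclase pseudogenes, since a catalytic domain beyond a premature stop may still be translated. Express candidates to test capability, then delete the positives and compare with the immediate parent to test contribution.
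6. Confirm by LC-MS/MS across times and media, because a pool undetectable in one condition may appear in another.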